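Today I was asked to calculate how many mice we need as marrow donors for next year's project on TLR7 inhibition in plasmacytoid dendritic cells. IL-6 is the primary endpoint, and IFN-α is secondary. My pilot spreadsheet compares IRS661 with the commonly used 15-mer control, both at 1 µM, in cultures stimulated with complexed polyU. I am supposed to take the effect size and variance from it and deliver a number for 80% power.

My worry is the effect size. That control can be a stimulus in its own right, raising IL-6 even while polyU-induced IFN-α appears untouched. Required sample size scales roughly with the inverse square of the difference, so if the true difference were half the pilot's, I would need about four times as many donors at the same variance.

Support for this concern is limited, so I will check it in a fresh pilot. I will include vehicle, IRS661, the old control and an IRS661 scramble of identical length, composition and backbone that lacks the inhibitory motif, CpGs and guanine runs. All oligos stay at 1 µM. Each treatment goes into medium, transfection reagent alone and complexed polyU, with both cytokines measured throughout.

The scramble must be silent without polyU and track vehicle closely with it across donors. Using baseline-subtracted responses, I will check that 1 − (IRS661 / reference) agrees whether vehicle or scramble is the reference. Only then will I put the paired differences and their variance into the power calculation.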